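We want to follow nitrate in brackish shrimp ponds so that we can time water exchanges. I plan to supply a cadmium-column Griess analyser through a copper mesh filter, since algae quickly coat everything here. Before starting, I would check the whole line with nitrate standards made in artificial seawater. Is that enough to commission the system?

No, because clean standards can pass through copper and read correctly while real samples read low. In one estuarine system, copper filters are known to cause losses ranging from a fifth to most of the signal. They also lower readings in artificial seawater containing the thiol glutathione at milligrams per litre. The effect has not been established for shrimp ponds, but I would avoid the risk with a plastic intake and a 0.45 µm polyethersulfone filter. See whether frequent replacement copes with your algae.

If you need the mesh, collect pond water spanning your salinity range and run it immediately through plastic, copper, then plastic, three times each, with normal standing times. The opening plastic run must match a separate copper-free analysis; if it does not, service the analyser. A drop through copper exceeding the replicate spread means removing the mesh and checking recovery again. Agreement lets you keep it provisionally, with continuing independent samples taken away from the inlet. Since you are still building, start with plastic.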